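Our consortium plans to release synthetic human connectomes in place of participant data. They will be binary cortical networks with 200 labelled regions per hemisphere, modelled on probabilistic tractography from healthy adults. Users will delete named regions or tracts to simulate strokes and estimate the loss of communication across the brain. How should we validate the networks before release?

Your users will depend on specific parts being in specific places, whereas synthetic data are usually certified by their general statistical likeness. Certification of that sort protects the features that drive the statistics and leaves others free to drift.

For connectomes, the usual certificate is max(KS), the biggest discrepancy among the degree, clustering, betweenness and edge length distributions. It guards short edges best, through clustering, probably because they take part in many triangles. Your lesion results will lean heavily on long edges and hubs. A release validated that way could make damage to a real hub look mild, and damage to an ordinary region look devastating.

Validate long-range wiring separately. At matched lengths, max(KS) is hurt more by relocating short edges than long ones, although relocating long ones changes the hubs more, so a low value mostly certifies local structure. For every synthetic network, divide shared edges by empirical edges in three bands, split at 30 and 90 mm, and give each band's false-edge fraction. Compute the regional degree rank correlation too. Repeat these for pairs of real participants at identical parcellation and density, and release the networks for lesion work only if they reach that range on long-edge recovery and degree correlation as well as max(KS).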